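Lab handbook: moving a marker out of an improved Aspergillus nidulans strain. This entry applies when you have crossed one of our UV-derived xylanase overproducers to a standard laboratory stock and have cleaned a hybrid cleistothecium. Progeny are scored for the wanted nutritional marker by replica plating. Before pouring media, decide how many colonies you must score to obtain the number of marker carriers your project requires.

1. Treat 1:1 as unverified, because mutagenesis can leave rearrangements and harmful mutations that kill spores carrying linked alleles. Random picking cannot recover them.
2. Score 50–100 unselected progeny from this cross to estimate the carrier fraction, p. Include poor producers, because enrichment among good ones does not give overall frequency.
3. For k carriers, score the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5, since k/p suffices only on average. Use p's lower confidence limit for caution.
4. Divide by the establishment rate, because some transfers fail.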